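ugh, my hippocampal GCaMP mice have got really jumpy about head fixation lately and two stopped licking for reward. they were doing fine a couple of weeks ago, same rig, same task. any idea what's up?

My first bet is that fixation has started to hurt, usually from a loosening headplate or infection under the cement. Look for discharge, redness, cracks or plate movement, and compare brain motion in recent and older movies. If you find any, stop fixing that mouse and get the vet involved for pain relief and treatment or repair.

Next, check thirst and reward delivery. Compare weights with two weeks ago, measure what the spout dispenses, and offer the reward in the home cage. Eager drinking there points to fixation or the rig. Refusal suggests extra water, spoiled reward or illness, and needs a same-day vet check if they're hunched or losing weight.

Also consider seizures, especially if you put high-titer GCaMP6s or jGCaMP8s virus in the dentate. Strong expression in granule cells can trigger them, often six to eight weeks after injection and possibly sooner with an implant. Look for whole-field flashes followed by silence, newly filled nuclei, twitching or blank pauses. Any of these warrants pausing that mouse and telling the vet. Short sessions can miss seizures, so if the virus and timing fit and nothing else turns up, record a day or two of video EEG.

If other people's mice are jumpy too, suspect something shared, such as construction noise, a new handler, altered lighting or current leaking through the lick sensor.

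If everything checks out, give them two or three days off with extra water, then rebuild from five-minute fixations with free rewards over about a week. Pushing through tends to make the aversion stick.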